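At thirty frames a second, a microscope can miss the top of a neuron's calcium flash. Switch to a faster indicator, which probably also accumulates less signal during bursts, and peaks can shrink. Judge them by the previous indicator's norms, and healthy mice appear impaired.

Now consider counting a bacterial insert by digital PCR. Replication speeds from other species suggest that a slow grower has few half-copied chromosomes. It probably has many, so one insert near the origin can look duplicated. Both expectations preserve the rates of the system they came from.

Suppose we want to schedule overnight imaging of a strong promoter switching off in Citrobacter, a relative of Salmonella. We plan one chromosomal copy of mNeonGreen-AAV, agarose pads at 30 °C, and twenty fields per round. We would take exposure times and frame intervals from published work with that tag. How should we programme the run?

Again we are importing numbers, and they will pull our forecast toward their origin. Our old indicator, or other species, is mostly plasmid-borne GFP, with its generous protein supply. We may therefore expect too much light and film a night of blank frames. In Salmonella, AAV can erase single-copy fluorescence, probably through destruction before maturation. Resetting our norms wouldn't fix that.

Labs' results are mixed, and Citrobacter may differ, so test before scheduling. Start with ASV, which in Salmonella can halve the unusually tag-sensitive mNeonGreen in about an hour. Compare it with nonfluorescent cells and an untagged reporter at the same locus. Then stop translation and image every ten minutes for three hours. Set the exposure from that brightness, and allow several frames per measured half-life.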